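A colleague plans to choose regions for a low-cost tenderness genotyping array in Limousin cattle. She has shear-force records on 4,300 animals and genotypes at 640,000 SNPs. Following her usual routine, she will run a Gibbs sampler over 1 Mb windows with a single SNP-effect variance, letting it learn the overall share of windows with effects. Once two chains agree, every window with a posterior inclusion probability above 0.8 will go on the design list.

Review: The design list is only as sound as the learned share, P, which acts as every window's prior probability of inclusion. She has about 150 SNPs per record. On simulated cattle traits at that ratio, this model takes in almost every window when about one in ten holds a causal locus. If P approaches one for tenderness, windows with no real support will clear 0.8 and take up array space. Both chains can reach the same inflated value, so their agreement offers no protection.

Switching to a variance per window would not rescue the estimate. P then barely leaves its starting point, on dense or sparse panels.

I recommend these changes.

First, simulate a few traits with known P on the same 4,300 animals. Match the heritability of tenderness, begin with a few hundred common causal variants, and add rarer ones if those are plausible.

Second, make a panel of about 50,000 evenly spaced SNPs. That gives roughly twelve per record, where recovery of P can be expected. For an included window containing m SNPs, set each SNP's inclusion probability to the smaller of one and k/m. Use k = 10 here and k = 2 on the complete panel.

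Third, calculate the effect variance's prior mean as Va/(H × P₀ × W × k), from the additive genetic variance, mean heterozygosity, starting or fixed share and number of windows, respectively. Halve it to get the scale of a scaled inverse chi-square prior with four degrees of freedom.

Fourth, and most important, fit the single-variance model to both panels from 0.04 and 0.4, and see which returns the simulated share.

Her routine can stand if the complete panel does. If only the smaller one does, she should try estimating P there and locking it for the 640,000-SNP run, with per-window variances if she wishes. On the simulated traits, she should check that this selects much the same windows as a run given the true P. If neither panel succeeds, she should report lists for several assumed shares and prefer windows that recur. The array order should wait for these checks.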